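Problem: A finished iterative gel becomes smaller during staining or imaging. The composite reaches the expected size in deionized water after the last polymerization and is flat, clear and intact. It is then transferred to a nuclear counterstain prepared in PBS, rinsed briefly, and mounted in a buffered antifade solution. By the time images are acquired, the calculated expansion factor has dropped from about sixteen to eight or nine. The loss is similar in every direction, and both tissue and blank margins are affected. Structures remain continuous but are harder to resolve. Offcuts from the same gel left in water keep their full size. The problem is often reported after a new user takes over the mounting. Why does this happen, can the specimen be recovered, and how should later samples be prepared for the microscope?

Salt in the PBS and buffered antifade is shrinking the gel. Its fixed negative charges draw in water, and added ions reduce that osmotic drive. The uniform loss and full-sized offcuts fit this explanation, and the specimen is almost certainly recoverable.

Remove it from the mountant and wash it in a large volume of deionized water, changing this every 20 to 30 minutes until two successive measurements agree. Allow at least three to five changes, and more after glycerol. A hard-setting mountant may prevent full recovery.

For later samples, write this order into the mounting protocol:

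1. Complete all staining in buffer, including the counterstain, before the final expansion.
2. Wash in deionized water until the size is stable. A brief rinse leaves too much salt.
3. Blot the excess water and place the gel, specimen side down, on poly-L-lysine-coated glass to prevent drift.
4. Add a little water, cover the dish and image without antifade, ideally with a water immersion objective.
5. Measure the expansion factor at the time of imaging.

If the nuclear stain fades during washing, restain with DAPI diluted in water. Control bleaching with lower laser power and stable dyes, avoiding Alexa Fluor 647 where possible. If buffer is essential, use the weakest that works, equilibrate fully and use the smaller measured factor for calibration.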